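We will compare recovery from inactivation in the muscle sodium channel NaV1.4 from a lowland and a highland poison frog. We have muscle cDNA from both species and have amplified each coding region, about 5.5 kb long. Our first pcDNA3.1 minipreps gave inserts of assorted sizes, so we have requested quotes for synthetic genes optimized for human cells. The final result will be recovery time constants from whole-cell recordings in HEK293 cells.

The time constants require intact plasmids. Assorted insert sizes suggest rearrangement in E. coli, which can persist after routine codon optimization. We will therefore order genes that differ as much as possible from the native DNA while encoding the same proteins.

1. We will sequence the cDNA amplicons directly to obtain references that have never passed through bacteria.
2. At every position, we will choose the synonymous codon least like the native one.
3. We will remove new repeats, promoter-like motifs, extreme GC content and runs of rare codons.
4. We will confirm the translation and choose the lowest practical identity, defined as matching bases divided by coding length.
5. We will order synthesis with automatic optimization disabled.

Evidence for this approach is limited to two related frog genes, and no safe identity threshold is known. We will therefore digest and fully sequence every transfection preparation and recheck it after regrowth.

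We will fit recovery curves only for verified constructs whose currents clearly exceed those of mock-transfected cells. Small currents alone will not count as evidence of rearrangement.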